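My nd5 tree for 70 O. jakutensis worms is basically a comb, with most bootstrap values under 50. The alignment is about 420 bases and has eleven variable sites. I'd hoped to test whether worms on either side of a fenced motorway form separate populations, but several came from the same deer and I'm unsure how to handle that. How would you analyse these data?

I'd replace the tree with a haplotype network and test the motorway effect with deer as the replicates. A comb is normal with eleven variable sites within a species.

1. Check each variable site against the chromatograms, and translate with the invertebrate mitochondrial code to catch errors.
2. Build a median-joining or TCS network in PopART, coloured by side, and report haplotype and nucleotide diversity for each side.
3. Run an AMOVA in Arlequin with worms nested within deer within side, using 10,000 permutations. FCT is your motorway effect. Its test shuffles whole deer, which allows for worms in one host being relatives.
4. As a check, draw one worm per deer, calculate PhiST between sides and repeat 1,000 times. Make this the main analysis if most deer gave only one worm.
5. If you have cull locations, check whether distance alone explains any difference.

Count your hosts first, because with fewer than about five per side the test has very little power and I'd stay descriptive.

A null result wouldn't show that worms cross freely, since vectors can fly over fences and the road may be too recent for drift to register. For more resolution, add deer first, then try whole mitogenomes or nuclear SNPs, using males or female head ends to avoid embryonic DNA.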